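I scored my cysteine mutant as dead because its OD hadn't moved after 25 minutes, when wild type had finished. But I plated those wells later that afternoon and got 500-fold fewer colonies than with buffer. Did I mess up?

Your plating is probably right, but the read was likely too short, and "dead" should become "no detectable lysis in 25 minutes". OD and colony counts measure different things, and your plated cells had hours longer with the enzyme. There are three explanations, the first much the likeliest:

1. The mutant is slow but active. An impaired lysin can leave OD flat for an hour or more, then lyse the cells and end up killing about as well as wild type, possibly because wall damage must accumulate before they burst.
2. It kills without lysing. Some lysins have positively charged regions that damage membranes independently of catalysis. Counts would fall while OD stays flat and cells look intact.
3. It clumps the cells, so many give one colony. That alone is unlikely to explain 500-fold, but a quick look under the microscope will check it.

Repeat with wild type and mutant at equal concentrations, and buffer matched to the protein stock. Read OD for at least three hours, until it levels off, and report lag and maximal rate separately. If the enzyme is cysteine-dependent, add parallel wells with 10 mM DTT, which may shorten the lag. Plate from the same wells at 0, 25, 60 and 180 minutes. Dilute at least 100-fold immediately and plate several dilutions, because carried-over enzyme keeps working on the agar. If the drop disappears at higher dilutions, suspect carryover.

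If you do see slow lysis and this is the catalytic cysteine, check the sequence and make a fresh prep on clean resin, since a trace of wild type from a shared column would do the same. If killing persists without lysis, test the mutant on purified cell walls to see whether any cutting activity remains.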